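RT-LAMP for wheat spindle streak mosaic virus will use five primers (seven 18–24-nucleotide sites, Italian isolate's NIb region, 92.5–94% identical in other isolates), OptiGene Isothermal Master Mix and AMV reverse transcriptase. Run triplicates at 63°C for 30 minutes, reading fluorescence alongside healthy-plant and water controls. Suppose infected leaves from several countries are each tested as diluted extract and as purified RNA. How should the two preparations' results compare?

The two preparations should give the same positive calls, with purified RNA usually crossing threshold a few minutes earlier. Healthy-plant and water controls should stay flat.

Diluted extract generally supplies less template, but infected leaves normally contain abundant viral RNA. Dilution also reduces plant inhibitors, which LAMP tolerates fairly well, so both preparations should amplify within 30 minutes. Only samples near the detection limit are likely to be positive from purified RNA alone.

Sequence divergence could slow some isolates. If spread evenly, 6–7.5% divergence means roughly one or two mismatches per binding site. LAMP usually tolerates these unless they fall at critical priming ends. More importantly for this comparison, both preparations from a leaf contain the same viral sequence, so they share any mismatch penalty. It may shift times between isolates, but should not reverse the order within a pair.

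Record calls and times to positivity as pairs for each leaf. Matching calls with a modest delay would support using diluted extract for routine detection.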